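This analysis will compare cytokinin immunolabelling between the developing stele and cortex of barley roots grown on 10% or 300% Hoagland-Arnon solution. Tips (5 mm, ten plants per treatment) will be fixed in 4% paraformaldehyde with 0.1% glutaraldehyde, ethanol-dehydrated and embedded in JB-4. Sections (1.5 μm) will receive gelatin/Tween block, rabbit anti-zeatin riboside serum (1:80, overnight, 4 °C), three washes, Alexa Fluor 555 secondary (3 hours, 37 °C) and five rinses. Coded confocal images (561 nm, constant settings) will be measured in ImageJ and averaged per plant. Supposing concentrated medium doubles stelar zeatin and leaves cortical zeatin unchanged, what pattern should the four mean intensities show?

If I follow a zeatin molecule in the stele, it starts out small, soluble and free to move. Once the tip is cut, it could be transported, degraded or lost into the fixative. A barley tip is thin, though, so aldehydes should reach its centre within minutes. Erasing a twofold difference would require extensive redistribution or much greater loss in one treatment. With prompt immersion, I expect only some blurring and loss in both.

Next comes ethanol, which will extract the molecule unless it is anchored. That could be decisive, but aldehydes couple free cytokinin bases to nearby proteins, so this fixative suits zeatin. Ribosides normally need periodate oxidation to be anchored and will largely wash away. Since the supposed change is in zeatin itself, that selectivity helps. Retention needn't be complete, just similar for a given tissue across treatments.

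The anchored molecule then meets an antibody raised against its riboside. Would it be missed without the sugar? Such sera are usually raised with the ribose coupled to a carrier, leaving the base and side chain as the main recognition features, and they generally bind zeatin well. Hydrophilic JB-4 allows labelling at least near the section surface, with the same access in both treatments. What is measured is therefore a retained share of the zeatin present at fixation. The denser stele may retain a different share from the more vacuolated cortex, so I would compare each tissue across media.

I expect the stele at 300% to be clearly brighter than the stele at 10%, with the two cortical means about equal. The stelar increase could approach twofold after background subtraction and will probably be smaller in raw intensity. The stele-to-cortex ratio should therefore rise in concentrated medium, although the supposition doesn't specify which tissue is brighter at 10%.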